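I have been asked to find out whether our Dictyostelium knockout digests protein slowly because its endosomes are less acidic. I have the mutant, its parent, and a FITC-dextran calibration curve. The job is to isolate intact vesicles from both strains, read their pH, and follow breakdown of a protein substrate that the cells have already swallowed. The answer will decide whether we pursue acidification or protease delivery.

Most people would start with a cytosol-like KCl buffer and add ATP at the end. But more than about 25 mM monovalent ions can leave these vesicles clumped and alkalinized, and ATP may not bring them back. If both strains drifted toward neutral, I could erase a real pH difference and wrongly blame protease delivery.

I therefore need to protect the gradient from the moment of lysis. My buffer will contain 210 mM sucrose, 20 mM HEPES, 6 mM each of K₂SO₄ and NaCl, and 1 mM each of MgCl₂ and fresh dithiothreitol. That already makes 18 mM potassium plus sodium, so I will reach pH 7.3 with Tris instead of KOH.

I will keep the sucrose constant, use quick, cold differential spins, and skip iodixanol purification, which can also cost acidity. Both pellets go into the same buffer plus 1 mM ATP and 10 mg/ml albumin for immediate assay.

Reports on the salt effect are mixed. I will first split a parental culture between this buffer and an osmotically matched KCl version, checking pH and clumps.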